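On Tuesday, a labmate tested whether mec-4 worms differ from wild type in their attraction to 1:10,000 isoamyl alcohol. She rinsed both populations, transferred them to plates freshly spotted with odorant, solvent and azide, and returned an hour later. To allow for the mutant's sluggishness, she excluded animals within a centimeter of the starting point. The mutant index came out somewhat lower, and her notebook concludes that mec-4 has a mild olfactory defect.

The conclusion is premature, because the strains probably did not start together. After rinsing, mec-4 animals stay in clumps for around a quarter of an hour. Wild type navigates during that time, while the odorant evaporates and spreads. Her exclusion zone removes worms that never left, but does nothing for those that left late. A longer incubation alone would not restore the fresh gradient either.

The essential change is to plate the worms first, with neither odorant nor azide present. She should blot them, give both strains 15 minutes, and verify that the clumps are gone before spotting 1 µL each of odorant and solvent. Azide (1 µL of 1 M per spot) follows 5 minutes later, since applying it at the outset could catch wandering worms.

After 2.5 hours at 18–22°C, she should count paralyzed animals in one microscope field per spot. She can then report (odor − control) / (odor + control) alongside the fraction trapped.

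The size of this bias is unmeasured. Running both schedules in parallel would show how much it matters here.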